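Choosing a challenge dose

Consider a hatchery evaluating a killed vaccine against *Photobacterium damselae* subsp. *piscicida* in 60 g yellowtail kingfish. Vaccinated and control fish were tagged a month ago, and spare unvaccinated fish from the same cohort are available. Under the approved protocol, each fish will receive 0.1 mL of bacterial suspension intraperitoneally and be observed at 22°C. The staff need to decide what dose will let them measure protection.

Before titrating any challenge, ask whether the bacteria can get into the fish. When intact kingfish are bathed briefly in this organism, skin and mucus appear to exclude it, and mortality stays low and irregular even at high concentrations. Such baths call for a small, standardized tail cut. Here the needle delivers the inoculum into the body cavity, so ordinary titration is appropriate and an additional wound would serve no purpose.

Inject anesthetized spare fish with tenfold dilutions, using two tanks per dose, and confirm the doses by plate count. Extend the series to very low numbers, because on the order of ten injected cells can kill. Select the dose giving roughly 60–80% mortality.

For the main challenge, have a blinded operator inject both groups identically, and stock equal numbers of each in every tank. Sharing is reasonable because uninjured fish seldom acquire the infection from their neighbors. Euthanize moribund fish, count them as deaths, and test them and the survivors by kidney culture and PCR. Relative percent survival is 100 × (1 − vaccinated mortality/control mortality).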